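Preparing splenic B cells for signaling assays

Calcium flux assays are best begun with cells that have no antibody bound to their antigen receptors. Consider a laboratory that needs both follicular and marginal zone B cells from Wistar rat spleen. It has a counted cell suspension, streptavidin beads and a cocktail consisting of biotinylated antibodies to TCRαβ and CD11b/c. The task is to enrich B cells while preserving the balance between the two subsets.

Most workers would simply add the cocktail, apply the beads and collect the unbound fraction. That is the right procedure here.

Negative selection distorts a preparation when one of its antibodies binds a wanted cell. With rat spleen, this concern arises when the cocktail contains anti-CD4, as those adapted from mouse work often do. Most rat marginal zone B cells bear CD4, nearly half at about the level of T cells. Their staining predicts that many would be retained on the magnet while follicular cells passed through.

The present cocktail removes T cells through TCRαβ and contains no anti-CD4, so CD4 on a B cell gives the beads nothing to capture. No redesign is needed.

Reserve an aliquot of the starting suspension, and make the routine check that neither antibody stains the wanted subsets. Label the remainder, wash, add beads and separate according to the manufacturer's directions. Record purity and each subset's recovery, calculated as absolute output count divided by input count, using spare aliquots for staining. The unbound cells can then proceed to dye loading.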